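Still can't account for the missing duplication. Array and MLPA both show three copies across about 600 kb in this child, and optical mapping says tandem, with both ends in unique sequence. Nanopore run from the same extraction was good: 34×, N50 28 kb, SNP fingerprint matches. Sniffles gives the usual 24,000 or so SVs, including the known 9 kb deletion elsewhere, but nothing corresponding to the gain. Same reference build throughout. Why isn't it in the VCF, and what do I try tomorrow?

Most likely the gain is in your reads and Sniffles failed to report it. Sniffles2 applies a coverage check to duplications over about 50 kb, which a real three-copy gain can fail, though gains this large can stay uncalled even after relaxing filters and realigning. Your 9 kb deletion never faced that test.

Tomorrow I'd do the following:

1. Confirm 1.5-fold depth with mosdepth, plotting a few megabases either side. With your array, MLPA and optical map, that settles it without a VCF entry.
2. Rerun with --no-qc and search both breakpoints for any SV type, including BND. If it appears as COV_CHANGE, try --long-dup-coverage 1.1 or raise --long-dup-length above 600 kb, checking your version's help. Accept a call only if its ends match the depth steps, since overlapping calls can be far too large.
3. Inspect both ends in IGV, expecting roughly 15 split reads joining the segment's end to its start. Clipped reads without partners would suggest inserted sequence or lost supplementary alignments, so I'd realign those reads.
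4. If it's still uncalled, run cuteSV with its maximum size lifted, and design outward-facing primers for junction PCR.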